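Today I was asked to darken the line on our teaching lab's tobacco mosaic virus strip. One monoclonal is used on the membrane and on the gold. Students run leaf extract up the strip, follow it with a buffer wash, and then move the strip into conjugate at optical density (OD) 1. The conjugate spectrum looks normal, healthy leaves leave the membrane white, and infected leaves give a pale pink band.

Most people would try more conjugate first, and I think that is right here. I would hesitate if gold and virus mixed before reaching the line. With a shared antibody, the detector can then occupy the epitopes that capture requires, so more antibody per particle or more gold may reduce signal. That behavior is inconsistent across labs, and anyone using that format should check by varying both quantities upward and downward.

Our students, however, capture the virus and wash the strip before any gold arrives. The detector cannot prevent a capture step that has already happened. Its job is simply to label the exposed sites on virus held at the line.

I will therefore keep the present conjugate and run an ordinary concentration series at OD 1, 2, 4 and 6, holding volume and reading time constant. Each level gets duplicate weakly infected and healthy extracts. I will adopt the lowest concentration that gives an easily visible band without staining the negatives. If the signal levels off while still pale, I will try more capture antibody.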